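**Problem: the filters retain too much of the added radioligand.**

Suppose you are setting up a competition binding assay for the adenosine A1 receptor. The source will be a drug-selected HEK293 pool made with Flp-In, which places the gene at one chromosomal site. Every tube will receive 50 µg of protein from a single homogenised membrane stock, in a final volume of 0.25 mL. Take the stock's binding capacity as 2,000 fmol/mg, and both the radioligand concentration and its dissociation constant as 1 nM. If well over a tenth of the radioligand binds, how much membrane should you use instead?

**Diagnosis.** There is too much receptor for the amount of ligand, so binding lowers the free concentration. You can correct this directly from the bulk binding capacity.

Bulk figures become misleading when they are assigned to individual cells in an uneven population. HEK293 Flp-In pools expressing the receptor GPR18, for example, contain everything from high expressers to cells without detectable receptor. Your tubes receive portions of one homogenate, however. Each portion combines membrane from a great many cells, and its receptor content is the same however those cells originally shared the receptor. Staining them would add nothing to this calculation.

**Remedy.**

1. Calculate the ligand supplied. A concentration of 1 nM in 0.25 mL amounts to 250 fmol per tube.

2. Calculate the receptor supplied by multiplying binding capacity by protein mass. Here, 2,000 fmol/mg × 0.050 mg gives 100 fmol.

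3. Set the limit for bound ligand. The usual rule is to stay below 10% of what you add, which is 25 fmol.

4. Estimate occupancy as L/(L + Kd), where L is the free ligand concentration and Kd is the dissociation constant. With little depletion and both at 1 nM, about half the sites are filled.

5. Convert the limit into protein. At half occupancy, 25 fmol of bound ligand corresponds to about 50 fmol of receptor, or 25 µg of this stock.

6. Leave room for nonspecific binding. Using 15 µg supplies 30 fmol of receptor and specifically binds roughly 15 fmol of ligand, about 6% of the total.

7. Keep the diluted membranes suspended while dispensing, and include your normal tubes for total and nonspecific binding.

Reduce the membrane protein to 15 µg per tube and proceed with the competition curves.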